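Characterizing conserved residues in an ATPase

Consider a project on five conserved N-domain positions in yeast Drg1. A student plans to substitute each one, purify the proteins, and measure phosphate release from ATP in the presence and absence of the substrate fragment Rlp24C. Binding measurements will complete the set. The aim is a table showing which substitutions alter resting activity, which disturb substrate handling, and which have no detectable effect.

The measured phenotype of a Drg1 variant reflects its purification as well as its mutation. Basal activity that looks normal after nucleotide-free purification can be elevated after purification with ADP, and an apparent nonbinder can bind and respond to Rlp24C. These differences appear even though the assay supplies ATP. Using one buffer for everything therefore leaves both the normal and the defective entries in the table open to misreading.

Prepare wild type and each variant twice, omitting nucleotide from one purification and including 1 mM ADP in all buffers of the other. Determine basal and stimulated rates in triplicate on at least two biological replicates. Follow binding and dissociation by surface plasmon resonance, with 1 mM ATP in the preincubation and running buffer, to distinguish failed binding from failed release. Make all comparisons within a condition, since wild type itself gives less binding signal when purified with ADP.

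The student's table should give each of the five variants two rows, one per purification condition, each scored against the corresponding wild type.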